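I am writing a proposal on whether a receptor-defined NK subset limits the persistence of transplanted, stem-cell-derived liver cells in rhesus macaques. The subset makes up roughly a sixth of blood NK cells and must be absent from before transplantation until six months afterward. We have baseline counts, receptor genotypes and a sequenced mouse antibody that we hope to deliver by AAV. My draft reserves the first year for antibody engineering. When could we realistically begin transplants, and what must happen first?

You can probably spend much of that year on an animal pilot instead. Extensive engineering seems necessary because anti-drug antibodies (ADA) often clear vectored HIV antibodies within weeks. But those molecules are exceptionally mutated, which correlates with ADA, and they can greatly inflate the apparent risk. A basic mouse-rhesus chimera can maintain depletion for around nine months. Framework grafting might sacrifice affinity, while immunosuppressants added to protect expression would themselves affect transplant survival.

Proceed in this order.

1. Preserve both mouse variable domains exactly. If other good binders become available, favor the one least mutated from germline.
2. Supply rhesus constant regions, with an IgG1 heavy chain bearing half-life-extending LS substitutions and a C-terminal tag.
3. Drive expression with a CMV enhancer/chicken beta-actin promoter, separate the chains with furin-P2A, and insert three miR-142 target sites in the 3′ untranslated region.
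4. Test native and codon-optimized forms of each chain, keep the most productive pairing, and verify binding.
5. Enroll AAV9-seronegative animals in which every receptor allotype is recognized.
6. Administer 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites, without immunosuppressants.

Measure serum antibody, ADA and target cells together. Blood should clear in a couple of weeks. Antibody typically tops out in the second month, alongside a minor ADA rise, and levels off at about three months. That plateau is a sensible provisional time to transplant, although six further months takes you to the edge of known durability. Hold grafting and drugs in reserve for rising ADA with collapsing antibody and recovering targets.

Check depletion in the liver itself, stain for tag-positive survivors, and monitor CD8 T cells sharing the receptor, since losing them could also affect the transplant.

The precedent is a single antibody in a few animals, where SIV infection might have blunted ADA. Make transplantation conditional on lasting depletion in your own uninfected pilot.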